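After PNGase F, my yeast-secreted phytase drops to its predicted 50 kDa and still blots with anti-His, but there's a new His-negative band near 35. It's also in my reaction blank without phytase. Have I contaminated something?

No, that band is almost certainly PNGase F itself, which runs at about 35 kDa. That's why it appears in the blank and doesn't react with anti-His. Your phytase has dropped to its predicted size and kept its tag, so the digest worked.

You can carry on as you are. Keep the enzyme-only lane in your figure and label the band as PNGase F. If you want it fainter, try five to ten times less enzyme with a longer incubation, checking that the shift is still complete. If you need it gone for a later experiment, recapture the phytase on nickel resin and wash the untagged enzyme away, first diluting or exchanging out any SDS and DTT from the digest.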